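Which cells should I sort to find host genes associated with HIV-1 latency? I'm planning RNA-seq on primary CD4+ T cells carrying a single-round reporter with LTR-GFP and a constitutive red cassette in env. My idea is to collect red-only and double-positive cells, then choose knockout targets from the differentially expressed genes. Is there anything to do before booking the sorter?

Validate the reporter first, or your red-only gate may fill with cells silenced by its design. A cassette between the tat/rev exons can leave them short of Tat and Rev, though labs' results vary. Transfect your plasmid and its unmodified parent separately, and compare spliced tat and rev by RT-qPCR, normalized to gag. Match total infection across constructs and samples too, because higher doses can shrink the latent population. If the RNA levels are close, book the sorter. If yours are much lower, move the cassette behind the second coding exons and remeasure before sequencing.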